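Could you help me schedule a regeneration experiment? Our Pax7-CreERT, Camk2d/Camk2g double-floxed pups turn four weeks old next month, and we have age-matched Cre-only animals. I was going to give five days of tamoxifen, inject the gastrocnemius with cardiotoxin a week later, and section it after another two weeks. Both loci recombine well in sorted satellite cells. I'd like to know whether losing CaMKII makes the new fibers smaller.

Plan on two injuries, and measure after the second. CaMKII can outlast its genes by at least three months in quiescent satellite cells, so your schedule risks a false negative, even with a longer wait. That observation is preliminary, and you can check it by blotting freshly sorted cells.

Give all mice tamoxifen for six consecutive days, then weekly until week 8. Inject cardiotoxin at that point and leave them for eight weeks. Proliferation should dilute the kinase while recombined nuclei rebuild the fibers.

At week 16, take a separate cohort, isolate myoblasts from the injured muscle, and run a CaMKII western against controls. If a band remains, look for unrecombined cells or fibroblast contamination before proceeding. Also check baseline fiber size and Pax7-positive cell counts.

With depletion confirmed, reinjure the same gastrocnemius in the other mice and measure whole sections at week 18. Start with six to eight mice per group for that endpoint, since fibers may be only 10 to 15 percent smaller. Any deficit could originate in fibers as well as stem cells.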